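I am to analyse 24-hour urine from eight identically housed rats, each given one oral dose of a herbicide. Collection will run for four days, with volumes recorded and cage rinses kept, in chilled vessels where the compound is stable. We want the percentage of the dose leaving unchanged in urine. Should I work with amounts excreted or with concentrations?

Breakdown during collection is the obvious worry, but the compound keeps in these vessels.

What gives me pause is multiplying one measurement by a second, imperfect one. When that is done to reduce scatter, it can bring in more than it takes out. In uniformly housed rats, converting daily concentrations to amounts often weakens the correlation with dose, probably because little dilution remains to correct and volume has its own error.

For that to count against amounts, though, I would have to be choosing whichever marker tracks dose best. I have been asked for a fraction of the dose, which is a mass divided by a mass. No concentration can supply that, however tidy it looks.

So I will use amounts. For each rat I will multiply each day's concentration by its volume, add what the rinses contain, sum the four days and express the total as a percentage of the mass given.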